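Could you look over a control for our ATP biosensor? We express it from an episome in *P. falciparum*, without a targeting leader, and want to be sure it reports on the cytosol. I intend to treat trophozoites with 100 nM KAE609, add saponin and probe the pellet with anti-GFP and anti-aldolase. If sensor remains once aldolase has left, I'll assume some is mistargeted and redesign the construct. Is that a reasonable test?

Add a 1 µM sample before you let this blot condemn the construct. A cytosolic protein can stay partly in the pellet at 100 nM even though aldolase is undetectable. This happens with one *P. falciparum* enzyme at least, across different tags and with either episomal or endogenous expression. At 1 µM that enzyme is fully released, while the mitochondrion and apicoplast keep strong signals. Your sensor's behavior has to be measured, and I would do it this way.

1. Synchronize the culture and harvest at about 30–34 h in normal-sodium medium. The drug does not sensitize rings or low-sodium-adapted parasites to saponin, so stray rings could carry sensor into the pellet.
2. Confirm that your saponin lot gives drug-dependent aldolase release.
3. Prepare three aliquots of 1 × 10^7 trophozoite-infected cells. Incubate them for 2 h with vehicle, 100 nM KAE609 or 1 µM KAE609.
4. Apply 0.05% saponin, wash twice with PBS and collect the pellets.
5. Load them beside a short dilution series of the vehicle pellet, and probe for GFP, aldolase and the membrane protein EXP2.
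6. Read the controls first. EXP2 should persist throughout, and aldolase should be lost only from treated samples. If it survives treatment, examine stage and detergent before increasing the dose. If dilution extinguishes aldolase sooner than GFP, make the aldolase detection more sensitive.

Now read the sensor at 1 µM. An empty lane is cytosolic behavior, and a band at 100 nM does not change that. Any band left at 1 µM without aldolase is a possible organellar or membrane pool, even if it has weakened. Follow that up by imaging with organelle markers, and quantify it only once retention levels off with dose.

Keep the present construct, and redesign it only if a residue survives 1 µM and imaging confirms mistargeting.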